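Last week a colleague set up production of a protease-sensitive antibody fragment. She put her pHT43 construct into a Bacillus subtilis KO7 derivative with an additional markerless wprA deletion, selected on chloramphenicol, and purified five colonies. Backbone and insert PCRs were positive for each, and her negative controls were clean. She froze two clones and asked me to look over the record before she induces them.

Her confirmation is adequate. I would request a miniprep and digest if she had used WB800 or WB800N, where chromosomal pBR322-derived sequences give backbone bands by themselves and let shuttle vectors recombine into resistant, plasmid-free clones. Her strain lacks the same eight extracellular proteases, but it descends from KO7, and the extra deletion left no marker behind. It has no resident backbone to mislead the PCR or capture her construct. Resistance and the two bands can be taken at face value, and she should induce as planned.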